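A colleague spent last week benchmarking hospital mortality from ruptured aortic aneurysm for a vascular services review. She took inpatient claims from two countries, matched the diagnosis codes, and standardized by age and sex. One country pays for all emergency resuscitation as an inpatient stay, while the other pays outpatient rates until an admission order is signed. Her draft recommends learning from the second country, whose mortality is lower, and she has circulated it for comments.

The draft could credit better care for deaths that were simply billed elsewhere. Patients dying before an admission order vanish from the second country's file. She should add its emergency department deaths with rupture listed first to both its numerator and denominator. Failing that, she should remove all same-day stays, including survivors, from both countries' counts, noting that this understates mortality. The original and aligned ratios belong side by side. These corrections have been checked only for heart attacks, so she should see whether they agree here if the data allow.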